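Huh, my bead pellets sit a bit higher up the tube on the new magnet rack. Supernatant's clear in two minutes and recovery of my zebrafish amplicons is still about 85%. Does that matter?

No, that's fine. The pellet forms wherever the magnet sits, and a clear supernatant in two minutes with 85% recovery means the rack is working well. Just make sure the ethanol washes cover the pellet and, with small elution volumes, take the tube off the magnet and rinse the beads down the wall so they all resuspend.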